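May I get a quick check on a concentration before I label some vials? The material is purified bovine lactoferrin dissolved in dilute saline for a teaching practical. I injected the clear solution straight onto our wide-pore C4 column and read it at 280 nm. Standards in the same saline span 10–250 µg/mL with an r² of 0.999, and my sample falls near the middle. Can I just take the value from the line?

Yes. Recovery becomes a concern when lactoferrin must be released from food and captured on heparin, because external standards miss losses at those stages. Labs get mixed results there, particularly with partially hydrolysed formula, so you would check each product by spiking and consider a pH 6.0 additive buffer if recovery were poor.

Your purified protein went directly into the instrument in the same solvent as its standards. There was no extraction or capture step in which to lose it. Subtract the intercept from the peak area, divide by the slope, and label your vials.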